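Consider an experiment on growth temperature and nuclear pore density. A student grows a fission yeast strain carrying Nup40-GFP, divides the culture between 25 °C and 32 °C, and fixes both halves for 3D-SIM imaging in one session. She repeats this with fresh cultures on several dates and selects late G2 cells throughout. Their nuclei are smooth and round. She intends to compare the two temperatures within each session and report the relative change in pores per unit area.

Compare the two halves of each culture as planned. Extra baselines are needed when conditions carry different tagged nucleoporins or fluorophores, since markers can yield different counts despite matching brightness or subcomplex. Here every nucleus carries Nup40-GFP, and each session has its own control. A difference between markers therefore cannot explain the result, and no additional strain is required.

Begin by locating the spots. Record the brightest voxel in a nucleus, exclude a spheroid around it measuring 320 nm in width and 625 nm in depth, and continue until the remaining peaks fall to 25% of the original maximum. Verify the detections visually, then apply identical settings to both temperatures.

Next, enclose the spots in a convex hull, which suits these round nuclei. Up to 10% may be rejected as strays if doing so increases the proportion lying on the hull. Divide the count by the hull's area, so that a larger nucleus is not mistaken for a more densely packed one.

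Express each density relative to the mean of the 25 °C sample from its session. Report the 32 °C ratios and their variation across the independent cultures.

Then assess how many pores were missed. Close neighbors blur together, so random arrangements of 4–7 pores per square micrometer lose roughly 10–30%, with greater losses at higher density. Process simulated nuclei of known pore number with the microscope's blur and noise, and divide observed counts by the proportion found. Label any absolute figure as a Nup40-GFP estimate.

Finally, subtract background from total nuclear fluorescence in the unreconstructed images and divide by surface area. A drop in spots without a drop in this measure may reflect clustering, whose losses random simulations understate. If both measures move together, the student can report a change in pore density with temperature.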